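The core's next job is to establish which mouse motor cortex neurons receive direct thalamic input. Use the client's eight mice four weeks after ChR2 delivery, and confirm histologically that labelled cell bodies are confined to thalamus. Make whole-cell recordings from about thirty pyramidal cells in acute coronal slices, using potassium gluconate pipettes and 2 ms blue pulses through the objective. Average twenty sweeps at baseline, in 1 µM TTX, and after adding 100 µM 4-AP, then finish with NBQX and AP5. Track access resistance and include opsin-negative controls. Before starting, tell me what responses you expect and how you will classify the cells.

In connected cells held near −70 mV, I expect inward currents starting a few milliseconds after the flash, sometimes followed by later components from recruited cortical neurons. TTX should abolish or nearly abolish them. Adding 4-AP should let ChR2 depolarize the terminals enough to restore direct release, often with a longer latency and altered amplitude, while polysynaptic activity stays blocked. NBQX and AP5 should remove what returns, and opsin-negative slices should show nothing locked to the light.

Coronal slicing separates the axons from their cell bodies, but that doesn't worry me, because severed terminals still release and four weeks is normally enough for opsin to reach them. Retrograde expression in corticothalamic neurons would be more serious, since their local synapses would pass the same drug test. The histology already addresses that, and a recorded cell expressing opsin would betray itself with an almost instantaneous current that survives the antagonists. Rundown could mimic the TTX block, but recovery in 4-AP argues against it, and access monitoring will flag deteriorating recordings.

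I am less sure of the negatives. Potassium gluconate gives poor control of distal dendrites, slicing removes some branches, and the injection will not label every relevant thalamic neuron. Weak inputs could therefore be missed, although substantial ones should be readily visible. That limits my wording without justifying a different method.

I will run the protocol as written. A cell counts as directly innervated if a time-locked current stands clear of baseline noise in TTX plus 4-AP and disappears in NBQX and AP5. Cells that respond initially but do not recover will be reported as responsive with direct input unconfirmed, since either polysynaptic drive or failed rescue could explain them. Cells silent throughout will be reported as having no detected input.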